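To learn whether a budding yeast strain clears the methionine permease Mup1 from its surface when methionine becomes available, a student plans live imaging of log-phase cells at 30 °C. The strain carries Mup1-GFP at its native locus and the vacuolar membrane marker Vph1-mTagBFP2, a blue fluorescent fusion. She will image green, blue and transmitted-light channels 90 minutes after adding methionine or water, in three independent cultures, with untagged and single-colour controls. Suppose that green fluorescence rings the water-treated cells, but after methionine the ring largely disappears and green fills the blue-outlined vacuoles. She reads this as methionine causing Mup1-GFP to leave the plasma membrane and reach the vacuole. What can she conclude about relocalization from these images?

Let's start with whether the green in the vacuole really comes from the tag. Yeast vacuoles can autofluoresce, and blue signal could leak into the green channel, but the untagged and single-colour controls cover both. Leakage from Vph1 would also trace the rim, whereas this green fills the interior.

Could the ring fade without anything leaving it? Methionine represses MUP1 expression, so growth will dilute the existing protein. But 90 minutes is about one doubling at most, which gives roughly a twofold drop, and that wouldn't make a clear ring largely disappear. Bleaching doesn't fit either, since this is a single time point and the water-treated cells get the same imaging.

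Now, might the vacuolar signal be new Mup1 sent straight from the Golgi? Some could be, but that wouldn't remove the protein already at the surface. We have both loss of the ring and gain in the vacuole, and the established way for yeast to remove a multipass permease is to endocytose it and sort it there. Filling of the lumen is just what we'd expect after sorting through multivesicular bodies.

I do wonder about the acid and proteases in there. Acidity dims GFP, but that would hide delivery, and she sees the signal anyway. GFP also resists proteolysis much better than Mup1 does, so much of that green is probably released GFP. That would matter if she claimed the permease was intact, or used brightness to calculate the fraction delivered. For her question, the surviving tag simply marks where the fusion went.

So, if the three cultures agree, her reading holds. She can conclude that methionine causes Mup1-GFP to be largely cleared from the plasma membrane and delivered to the vacuole within 90 minutes. I'd go ahead as planned.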